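How can a real effect vanish from a correct measurement?

In one pain test, mice leave a dark chamber where their injured paw is touched. Under some conditions, untreated males learn to leave while females don't, for unknown reasons. A painkiller then has nothing to reduce in females, and pooling the sexes halves its apparent effect.

A drug that releases carbon monoxide can benefit mice with no detectable rise of the gas in the target organ. The assay also counts a large natural store, which probably conceals the addition. Both measurements lump something that changes with something that doesn't.

**Exercise**

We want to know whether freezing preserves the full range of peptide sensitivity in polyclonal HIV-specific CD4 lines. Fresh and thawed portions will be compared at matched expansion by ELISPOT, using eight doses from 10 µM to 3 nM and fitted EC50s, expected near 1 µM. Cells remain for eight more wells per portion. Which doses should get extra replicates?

**Solution**

A line is itself a pool. Should freezing harm only rare, sensitive clones, these would resemble the responsive males, and the unharmed majority the females or the natural gas store. EC50 would barely rise, and extra midpoint replicates would only strengthen a false assurance that nothing was lost.

Mice can be sorted by sex afterwards, but spots carry no clone labels, so the separation must be built into the doses. EC50 reports the majority, whereas high-avidity minorities appear in the low-dose tail. Spend six wells on duplicates at 1, 0.1 and 0.01 nM, and two on additional no-peptide controls. Within each pair, compare the lowest concentration reaching twice background. Thawing could also shrink the whole response, so express each curve as a fraction of its top before attributing a lost tail to lost avidity.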